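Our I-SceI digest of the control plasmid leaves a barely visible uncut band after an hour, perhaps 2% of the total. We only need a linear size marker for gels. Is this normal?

Yes, that's normal, and the digest is fine to use as a size marker. I-SceI turns over slowly, and plasmid preps often contain a little denatured supercoiled DNA that resists cutting, so a trace of uncut material is common. It won't change where the linear band runs.

Heat the reaction at 65°C for 20 minutes and add loading dye containing SDS, since I-SceI can stay bound to the cut DNA and shift or smear the band. About 50 to 100 ng per lane should give a sharp marker with the residual band essentially invisible. Freeze the rest in aliquots at -20°C, and run uncut plasmid alongside once so you can recognize the faint band later.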